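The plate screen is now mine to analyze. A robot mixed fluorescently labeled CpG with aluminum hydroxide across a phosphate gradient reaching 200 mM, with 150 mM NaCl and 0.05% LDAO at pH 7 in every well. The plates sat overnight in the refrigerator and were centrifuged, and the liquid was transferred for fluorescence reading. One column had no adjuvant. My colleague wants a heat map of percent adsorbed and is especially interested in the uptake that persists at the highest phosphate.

Fluorescence tells me only what survived the spin, just as absorbance would. At 200 mM phosphate, aluminum hydroxide should be negative and hold little CpG, so LDAO is my first suspect for that lingering uptake. At this concentration it can remove unbound CpG from neutral saline, seemingly by precipitation, even when wells look clear. The no-adjuvant column contains it too, so dividing by that column could hide the loss or skew the map either way.

Reports of this effect are mixed, and our labeled oligonucleotide may behave differently. I'll test it on an aluminum-free plate with and without LDAO at every phosphate level, keeping the timing and spin identical. Detergent can alter fluorescence, so I'll convert signals using fresh, unspun standards in each buffer.

Recovery will be the supernatant concentration with LDAO over that without. Where it equals one within replicate error, I can plot 100 × [1 − (sample/control)]. Elsewhere I'll mark the wells as unresolved and rerun with reduced detergent, since some real adsorption is still possible.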